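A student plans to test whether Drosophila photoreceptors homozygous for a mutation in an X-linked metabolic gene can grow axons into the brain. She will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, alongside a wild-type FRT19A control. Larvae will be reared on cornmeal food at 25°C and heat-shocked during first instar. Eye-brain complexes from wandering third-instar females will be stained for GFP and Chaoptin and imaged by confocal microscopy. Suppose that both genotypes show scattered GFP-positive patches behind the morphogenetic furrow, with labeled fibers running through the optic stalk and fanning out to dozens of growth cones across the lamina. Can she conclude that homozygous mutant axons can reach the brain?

What I need to establish is that the green fibers belong to homozygous photoreceptors. In these females, recombination at FRT19A produces a mutant daughter lacking Gal80, which lets GMR-Gal4 drive GFP behind the furrow. General failure of repression would label the whole field of thousands of cells there, whereas she sees scattered patches, as expected of clones. Lingering Gal80 has about three days and several divisions to disappear, and would only hide mutant cells anyway.

Could the fibers come from something else? Bolwig's nerve also crosses the optic stalk, but it contains only about a dozen axons, ends in a compact larval target, and comes from cells that stopped dividing before the heat shock. It cannot supply dozens of growth cones spread across the lamina. Chaoptin stains heterozygous axons too, but the evidence here is GFP. The fan spans tens of micrometers against a lateral confocal resolution well below one, so I am not worried about mistaking axons stalled in the stalk for axons in the lamina, which is part of the brain's optic lobe.

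Inherited wild-type product deserves more thought, since metabolic enzymes can be stable. The eye primordium grows from tens of cells in first instar to many thousands, so a clone's founder typically goes through around five to eight divisions before its descendants differentiate. That dilutes the original product roughly thirtyfold to a few hundredfold even without turnover, making substantial carryover unlikely. Neighboring cells might supply a metabolite, but neither that nor a trace of enzyme changes the axons' genotype or where they end. Those possibilities would matter for a claim that the gene is entirely dispensable, which goes beyond her question.

I see no appreciable risk that these fibers have been misidentified. She can go ahead as planned and conclude that homozygous mutant photoreceptor axons can reach the brain in these mosaics.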